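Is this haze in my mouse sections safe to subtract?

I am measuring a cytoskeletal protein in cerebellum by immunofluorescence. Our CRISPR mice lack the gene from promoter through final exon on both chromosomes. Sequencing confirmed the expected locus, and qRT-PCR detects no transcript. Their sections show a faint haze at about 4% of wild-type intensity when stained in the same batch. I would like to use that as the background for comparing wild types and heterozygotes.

Best answer: Yes, subtract it. Faint staining can be real protein when an edit only removes the start codon or shifts the frame just after it, because the surviving RNA may be translated from a later ATG. Your mice have a verified deletion of the entire gene and no transcript, so that cannot happen. Measure matching regions with identical, unsaturated settings, and subtract the knockout mean from each sample. Relative expression in heterozygotes is then (heterozygote − knockout)/(wild type − knockout). You need no additional control line.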